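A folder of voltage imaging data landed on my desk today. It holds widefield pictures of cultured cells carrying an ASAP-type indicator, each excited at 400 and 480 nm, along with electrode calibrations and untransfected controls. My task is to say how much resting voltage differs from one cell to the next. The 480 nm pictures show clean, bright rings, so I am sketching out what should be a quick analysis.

Light comes from sensor at the surface and sensor inside, and the internal pool can be dark at 480 nm while bright at 400 nm. It ignores membrane voltage, so whole-cell F480/F400 would add a different false depolarization to each cell, distorting the very spread I want. Sensor-free controls cannot subtract it. I will trace each rim at 480 nm, remove stretches touching 400 nm spots, and take both background-corrected means there, calibration cells included. The evidence is only qualitative, so I will check whether including interior lowers my ratios.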